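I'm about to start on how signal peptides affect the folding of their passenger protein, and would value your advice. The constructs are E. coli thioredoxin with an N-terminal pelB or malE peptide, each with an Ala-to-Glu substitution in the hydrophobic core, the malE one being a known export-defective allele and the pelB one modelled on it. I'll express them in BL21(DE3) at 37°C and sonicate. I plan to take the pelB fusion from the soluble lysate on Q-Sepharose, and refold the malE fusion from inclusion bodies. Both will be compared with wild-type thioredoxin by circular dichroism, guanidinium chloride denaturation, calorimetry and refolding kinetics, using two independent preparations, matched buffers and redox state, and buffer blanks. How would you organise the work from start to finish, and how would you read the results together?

Let's follow each fusion from the ribosome. Could it lose its peptide? Signal peptidase cuts on the periplasmic side of the membrane, so the precursor must first engage the export machinery. Glutamate in the hydrophobic core strongly hinders that, and thioredoxin's rapid cytoplasmic folding hinders export further. The pelB allele is less proven, but extensive processing is unlikely. Clipping after sonication is possible, so we work cold with inhibitors and check intact mass, where losing 2 to 3 kDa from a protein of about 14 kDa is obvious. Host thioredoxin should be a minor contaminant beside an overexpressed fusion.

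Next the routes split. We collect soluble pelB fusion but refolded malE fusion, so could we be measuring preparation history? Thioredoxin unfolds reversibly, making a lasting memory unlikely once we isolate monomer. We can confirm that by putting some wild type and pelB fusion through the same refolding.

Finally, the hydrophobic peptides could draw protein into aggregates, especially in the calorimeter or during refolding. This is the likeliest complication, and it matters if transitions or rates change with concentration. Gel filtration, a second concentration and a calorimetric rescan will tell us.

So we proceed as planned: sequence, express, purify, then confirm mass, monomeric state and disulfide state. We run circular dichroism first, then guanidinium curves in both directions, calorimetry, and kinetics, comparing like phases because thioredoxin's slow refolding involves proline isomerisation. Similar spectra with lower unfolding free energy and melting temperature would mean the peptide destabilises an essentially unchanged fold. Slower refolding would show hindered folding, while unchanged refolding would point to faster unfolding, which we can measure. Irreversible scans give only apparent melting temperatures. Insolubility alone does not establish lower stability, and our conclusions apply to these mutant peptides.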